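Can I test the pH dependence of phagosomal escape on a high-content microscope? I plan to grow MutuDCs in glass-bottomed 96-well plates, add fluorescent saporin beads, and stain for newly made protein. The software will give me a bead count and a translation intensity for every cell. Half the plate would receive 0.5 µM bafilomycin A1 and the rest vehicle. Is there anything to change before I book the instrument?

A cell goes dark in your translation channel once enough saporin reaches its ribosomes. That image contains no information about the pH of the phagosome it left. In MutuDCs, 0.5 µM bafilomycin allows both a small rise in the acid indicator pHrodo and continued escape, whereas ammonium chloride abolishes escape as scored by translation arrest. Switching to a microscope does not remove that concern.

Give ammonium chloride a third of the plate, beginning at the lowest concentration that stops pHrodo rising. Verify that cargo still comes off the beads and your readout still works.

Outcomes differ among labs, so image pHrodo beads in live sister wells on the same schedule, selecting single-bead cells. Clamp reference wells with ionophores at neutral pH and roughly 6.5. If those look alike, improve the imaging first. Brightness above the neutral reference, beyond replicate scatter, means acidification persists. It does not show that acid drives escape, even if ammonium chloride blocks it.

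When escape continues in wells that match neutrality throughout, conclude that acidification is dispensable within your resolution. When a mild drop remains, rule out only a need for strong acidification.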